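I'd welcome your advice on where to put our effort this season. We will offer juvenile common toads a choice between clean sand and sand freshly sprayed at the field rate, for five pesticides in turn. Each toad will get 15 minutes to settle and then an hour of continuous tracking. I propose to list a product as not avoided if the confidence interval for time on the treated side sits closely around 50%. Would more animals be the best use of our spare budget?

Spend it first on longer recordings and infrared lighting. Even after 15 minutes of settling, toads spend about half of the first hour on products they go on to avoid, with full-day occupancy typically a quarter or less. More animals would narrow your interval for that hour while placing no limit on later avoidance.

Begin with unsprayed arenas to look for side bias, then film every test for about 24 hours. To keep the workload down, read one position every 15 or 60 minutes. Expect group means within about a percentage point of continuous tracking, at some risk to the significance of borderline effects.

Leaving out the boundary strip, express each toad's result as 100 × treated time / (treated time + clean time). Run a Wilcoxon signed-rank test against 50% for each pesticide, and control the false discovery rate across all five.

Toads vary enough that occupancy near a third can still miss significance. Extra animals are the first thing to try for such a trend, so run full days now and hold the remaining money for that.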